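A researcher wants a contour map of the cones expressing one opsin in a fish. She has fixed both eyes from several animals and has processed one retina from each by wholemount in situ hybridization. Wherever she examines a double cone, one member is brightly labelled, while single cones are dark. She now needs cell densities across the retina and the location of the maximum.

A hybridized retina shows only the cells that survived processing and took up label, so it can identify cones correctly while understating their number.

**Why should she avoid simply counting the bright cells?** Processing appears to remove photoreceptors unevenly, which lowers densities and can move the maximum. Sampling more sites cannot recover missing cells.

**How should she obtain the map?** She should first confirm the labelling pattern against brightfield in intact patches from every region. She then counts double cones by shape in the unhybridized eye, at about 200 systematic random sites. Because each pair contains one positive cell, opsin cell density equals pairs divided by frame area in mm². Gaussian smoothing matched to the grid spacing gives the map.

**How can she judge the shortfall in her own material?** The evidence is too limited to supply a general factor, so she should divide labelled density by morphological density region by region. Values below one suggest lost or unlabelled cells, although shrinkage can conceal them. Dips need a brightfield inspection before any biological interpretation.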